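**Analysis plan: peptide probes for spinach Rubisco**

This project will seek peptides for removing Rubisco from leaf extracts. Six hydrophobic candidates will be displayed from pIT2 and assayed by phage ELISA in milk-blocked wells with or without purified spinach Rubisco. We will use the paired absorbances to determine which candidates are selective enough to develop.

Before excluding any milk-binding candidate, we will replace its 27-residue His/myc linker with three alanines, since that linker can disguise a selective peptide as sticky. The replacement lowers background and preserves binding for one human IgG ligand, so its value with Rubisco needs checking.

Both versions will be titrated at matched virion numbers on Rubisco and milk-only wells, with anti-phage detection and non-displaying controls for each vector. Wherever shortening reduces background and sharpens the distinction across dilutions, we will advance the short construct, even if both signals decline.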